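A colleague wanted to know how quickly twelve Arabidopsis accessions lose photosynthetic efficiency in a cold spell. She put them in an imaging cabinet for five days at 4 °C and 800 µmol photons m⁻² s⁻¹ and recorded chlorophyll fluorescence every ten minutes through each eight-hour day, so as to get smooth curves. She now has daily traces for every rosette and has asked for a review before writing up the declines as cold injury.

In chilled, brightly lit Arabidopsis, the saturating pulses used for measurement can substantially inhibit the plants when readings come more often than hourly. The pulses add very few photons, but each may flood the electron carriers while carbon fixation and repair are slow. The expected loss of efficiency looks like cold injury, and her traces cannot separate the two. I recommend repeating the run as follows.

Bring the light up in stages, give the plants a day to acclimate, and record one warm day before cooling. Before each dawn, measure minimum and maximum fluorescence, Fo and Fm, to obtain Fv/Fm = (Fm − Fo)/Fm.

The essential change is to read steady and maximum fluorescence in the light, F′ and Fm′, only every 60 minutes. Operating efficiency is ΦPSII = (Fm′ − F′)/Fm′, and nonphotochemical quenching is NPQ = Fm/Fm′ − 1. Using that morning's Fm leaves out quenching retained overnight.

If she wants NPQ components, she should follow each reading with two minutes of darkness and a second pulse, giving Fm″. Longer darkness may itself cause stress. Fast NPQ is Fm/Fm′ − Fm/Fm″, and slow NPQ is Fm/Fm″ − 1. The latter combines photoinhibition, zeaxanthin-related quenching and chloroplast movement.

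The hourly limit rests on thin, unquantified evidence, so she should keep matched plants in the same cold and light, shielded from daytime pulses. She can compare predawn Fv/Fm daily and ΦPSII once at the end, widening the interval if the hourly plants do worse. Faster sampling would need a full-length pilot showing no penalty with her pulse settings. Rapid kinetics belong on separate plants.

Finally, if the accessions span several runs, each run needs reference lines. She should estimate run and genotype variance and distrust any trait dominated by run.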